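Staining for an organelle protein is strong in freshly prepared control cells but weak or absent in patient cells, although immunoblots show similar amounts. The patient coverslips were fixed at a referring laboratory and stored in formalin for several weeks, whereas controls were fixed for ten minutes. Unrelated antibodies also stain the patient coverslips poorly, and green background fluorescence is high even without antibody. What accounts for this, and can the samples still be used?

Overfixation is almost certainly responsible. Weeks in formalin cross-link proteins, masking epitopes and generating green autofluorescence, which explains why unrelated antibodies fail while the immunoblot looks normal.

The coverslips may be salvageable. On a spare, try antigen retrieval in 10 mM citrate, pH 6, or Tris-EDTA, pH 9, at 95 °C for 10 to 20 minutes, watching for detachment. Quench with fresh 0.1% sodium borohydride, permeabilise, and use a far-red secondary. Recovery of an unrelated organelle marker tells you whether retrieval worked.

Even then, trust only localisation, unless controls have had the same prolonged fixation. For a reliable comparison, request live cells, or have patient and control coverslips fixed together for ten minutes and shipped cold in PBS with azide.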